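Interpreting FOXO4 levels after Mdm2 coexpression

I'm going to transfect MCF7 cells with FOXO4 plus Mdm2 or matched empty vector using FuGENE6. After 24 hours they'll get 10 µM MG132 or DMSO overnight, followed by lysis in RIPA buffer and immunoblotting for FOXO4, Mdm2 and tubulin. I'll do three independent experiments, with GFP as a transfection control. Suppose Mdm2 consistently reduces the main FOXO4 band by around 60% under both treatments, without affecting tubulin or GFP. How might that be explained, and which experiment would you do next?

MG132 enters cells readily and inhibits the proteasome, so proteins being degraded by that route accumulate. Could it simply have failed? That is unlikely, because 10 µM overnight is ample for MCF7 cells. Your blot also provides a check, since Mdm2 is short-lived and should rise clearly with MG132.

An undiminished 60% reduction therefore argues against proteasomal degradation, while steady GFP and tubulin argue against transfection or loading differences. The main band measures only soluble FOXO4 of unshifted size. My leading explanation is that Mdm2 attaches ubiquitin, perhaps singly at several lysines, moving FOXO4 into fainter, higher bands. Movement into the RIPA-insoluble pellet, lysosomal turnover or reduced synthesis are also possible.

Next, I would coexpress FOXO4 and His-ubiquitin with empty vector, wild-type Mdm2 or a RING mutant, perform a denaturing nickel pull-down, and blot for FOXO4 alongside whole-cell SDS lysates. RING-dependent higher bands without MG132 would support nondegradative ubiquitination, while recovery of the main band in SDS lysates would indicate a solubility change.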